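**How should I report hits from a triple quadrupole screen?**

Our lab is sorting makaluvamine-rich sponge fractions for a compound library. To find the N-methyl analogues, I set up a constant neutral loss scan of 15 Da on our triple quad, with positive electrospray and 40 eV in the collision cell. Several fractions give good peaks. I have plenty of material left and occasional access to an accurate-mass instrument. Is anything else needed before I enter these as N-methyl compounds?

**Best answer**

Your scan selects on a loss that makaluvamine I also undergoes, and that compound has no methyl group. The ring system apparently rearranges, releasing CH₄ as well, so scanning for 16 won't help.

Get accurate precursor formulas and full product spectra. Enter "putative N-methyl" where the precursor and core fragments both sit one CH₂ above the unmethylated analogue (nominal core mass 202 versus 188), after considering other substituents, or where an N-methyl reference matches. The evidence comes from one QToF, so confirm that these criteria separate makaluvamines I and A on your instrument.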